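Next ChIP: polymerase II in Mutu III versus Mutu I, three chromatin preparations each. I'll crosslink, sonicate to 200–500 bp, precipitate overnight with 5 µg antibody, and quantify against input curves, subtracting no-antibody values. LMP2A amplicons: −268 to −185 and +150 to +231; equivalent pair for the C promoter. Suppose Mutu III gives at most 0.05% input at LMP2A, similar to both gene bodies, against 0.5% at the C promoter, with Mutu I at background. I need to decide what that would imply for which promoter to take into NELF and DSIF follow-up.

The signal begins as polymerase crosslinked to viral DNA. A promoter-proximal paused enzyme would usually sit at roughly +20 to +60, between the two LMP2A amplicons, which raises the possibility that it could be missed. However, the antibody recovers the whole attached fragment. A fragment covering +40 and the complete downstream amplicon needs to be only about 190 bp long, and one reaching through the upstream amplicon needs about 310 bp. Sonication to 200–500 bp supplies both, particularly the first. Some fragments will break in between and go uncounted, but the equivalent C promoter pair suffers similar losses. Hiding a comparable peak would require about tenfold poorer detection at LMP2A, which this geometry makes unlikely.

Precipitation then leaves much of the polymerase behind, but both promoters share the same antibody and tube, so that loss should be broadly similar. At qPCR, input curves account for primer efficiency and viral copy number, and no-antibody subtraction removes nonspecific recovery. Background signal in Mutu I supports the association of the signal with latency III transcription.

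The final number measures occupancy, so low LMP2A recovery could reflect infrequent initiation, or activity on only a few episomes, as well as rapid release. That limits any claim that LMP2A polymerase never pauses, but it still leaves little accumulated polymerase there to study. The C promoter has at least ten times the LMP2A signal and roughly that excess over its own gene body, as expected for promoter-proximal accumulation.

The C promoter is therefore the one to take into NELF and DSIF follow-up, with LMP2A as a comparison showing no detectable accumulation and Mutu I as the inactive control. Enrichment of NELF and the DSIF subunit Spt5 near the C promoter start site would support the interpretation that this pool is paused.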